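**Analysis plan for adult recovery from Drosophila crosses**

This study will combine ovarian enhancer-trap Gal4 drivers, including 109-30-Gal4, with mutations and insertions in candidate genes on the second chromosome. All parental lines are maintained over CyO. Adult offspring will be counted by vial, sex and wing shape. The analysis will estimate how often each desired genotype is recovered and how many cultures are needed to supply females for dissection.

**Expected frequencies.** No cross will be assigned the default one third straight-winged adults until allelism has been considered, because a driver can disrupt the gene it occupies. In particular, 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. It will be classified as a *sick* mutant chromosome, and the expected frequency of adults carrying both will be set at approximately zero. Additional cultures cannot compensate for this.

**Insertion sites.** We will list each driver's host gene beside the genes affected in its partner. Unknown sites will be mapped by splinkerette PCR, in which genomic DNA is cut with BstYI, ligated to adaptors and amplified in two nested rounds before the flank is sequenced.

**Confirmation.** New assignments will be checked by complementation against a lethal allele and by comparing expression with a separate Gal4 insertion in the same gene.

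**Pilot counts.** Every untested pairing will begin at small scale. When all n adults are curly, we will report (2/3)^n as the probability of that outcome under full viability, and 3/n as the approximate 95% upper bound on the straight-winged frequency.

**Production.** Only surviving classes will be expanded. Viability v relative to curly siblings gives an adult fraction f = v/(2 + v). The average requirement for N females is 2N/(Af) vials, where A is adults per vial. Fully complementing pairs retain f = 1/3.

**Alternatives and controls.** Lethal pairings will be replaced by separate reporter crosses for expression questions. Functional questions will use RNAi restricted by temperature-sensitive Gal80 or marked clones. Controls will always share the driver, since its host gene may act in the labeled cells.

**Limitations.** The *sick* expectation rests on a single allele, with neither progeny numbers nor the stage of death available. We will record any rare survivors and test other alleles individually.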